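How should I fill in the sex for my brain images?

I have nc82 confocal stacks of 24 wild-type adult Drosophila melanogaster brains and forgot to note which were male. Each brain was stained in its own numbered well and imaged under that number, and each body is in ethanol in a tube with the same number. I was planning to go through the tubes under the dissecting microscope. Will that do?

Yes, go ahead. Reading sex from brain anatomy becomes necessary when the stack is all you have, and then relying on antennal lobe glomeruli misses stronger differences in the protocerebrum. Your stacks each trace back to a body, so nothing needs inferring from the images. Look for sex combs on the forelegs and a dark, rounded abdominal tip with claspers in males. Females lack sex combs and have a more pointed abdomen with an ovipositor. Enter each call against its number and carry on with your analysis.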